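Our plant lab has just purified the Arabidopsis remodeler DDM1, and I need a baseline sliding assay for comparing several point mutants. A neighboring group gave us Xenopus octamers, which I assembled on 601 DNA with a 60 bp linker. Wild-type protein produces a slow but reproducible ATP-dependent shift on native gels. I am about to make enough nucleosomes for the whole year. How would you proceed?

Before scaling up, make a little substrate with all four Arabidopsis histones on that DNA. Foreign histones can give believable activity while concealing an enzyme's activated state. Yeast INO80, for instance, loses most of its speed on frog nucleosomes while still responding normally to linker length. That may not carry over to DDM1, so test it. Run parallel time courses with excess, saturating enzyme, sample the rise, and compare exponential rate constants. Use plant histones for your mutants, accepting a frog substitute only where it performs like the fully plant batch.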